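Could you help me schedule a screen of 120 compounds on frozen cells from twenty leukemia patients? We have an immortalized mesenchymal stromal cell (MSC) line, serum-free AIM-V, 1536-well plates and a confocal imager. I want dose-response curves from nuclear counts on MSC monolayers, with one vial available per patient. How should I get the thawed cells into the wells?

Take most care over the moment when one cell population lands on another that must stay attached for days. An image assay built on such a layer works only while the cells remain spread out. If the layer rolls up, its passengers end up in masses that cannot be counted.

In your system, adding leukemia cells in fresh medium can open holes in the MSC within a day. Why is unknown. You would get erratic counts and unreliable curves, with no second vial for a repeat.

Use MSC-conditioned medium for every patient. It reduces detachment without apparently altering drug responses, although the size of the benefit is uncertain. Seed separate MSC dishes about six days before thawing. Three days before, at about 70% confluence, rinse them with PBS and switch to AIM-V. One day before, seed 900 washed MSC per assay well in 4 µL of fresh AIM-V.

On the day, centrifuge the medium from the dishes and immediately suspend the leukemia cells in the undiluted supernatant at 2.5 million per mL. Gently add 2 µL per well without removing anything. Dose after 24 hours and image 72 hours later, checking for holes and clumps at both times.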